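**Don't rule out ADAM17 because inhibitors barely reduce receptor release**

In unstimulated primary human vascular smooth muscle cells, the broad-spectrum metalloproteinase inhibitors BB-94 (10 µM) and GM6001 (50 µM) only weakly lower soluble FAS at 72 hours, even when replaced daily. Yet ADAM17 knockdown lowers it. An inhibitor screen alone could therefore make you discard a protein that contributes to release.

When inhibition is weak, test knockdown before dropping ADAM17. The following method is workable, but is not shown to outperform inhibitors under matched conditions.

1. Transduce separate cultures with two independent lentiviral ADAM17 shRNAs and a non-targeting control, using one infectious unit per cell with magnetic assistance.
2. Culture for 48 hours, select in 1.2 µg/ml puromycin for 48 hours, and allow 48 hours of recovery. Confirm depletion by western blot.
3. Collect medium after another 72 hours, measure soluble receptor by ELISA, and normalize to cell number. Do not substitute a lysate blot, because knockdown lowers soluble FAS without detectably raising cellular FAS.

To check your system, compare replicate knockdown cultures with controls given 10 µM BB-94 or vehicle, matching solvent, medium changes and timing. Measure a known ADAM17 substrate in the same samples; distrust negative results from any treatment that fails to suppress it. If both shRNAs lower receptor release clearly more than the drug, the screen understates ADAM17 dependence, though this cannot show why. If both treatments work, keep ADAM17. If only the drug works, consider other metalloproteinases. If neither works, consider other release routes.

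Why the drugs act weakly is unknown. Their activity in these cultures is unconfirmed, and they may be failing to block real cleavage by ADAM17. Alternatively, they may be working, while much of the ELISA signal is alternatively spliced or vesicle-borne FAS that knockdown lowers indirectly.

This pattern is known for one receptor in one cell type, at one dose of each drug, and its wider reach is not established. Inhibitors remain the right first test for acute, phorbol-stimulated shedding of a known ADAM17 substrate with a working positive control. Strong inhibition at a non-toxic dose is also good evidence of metalloproteinase dependence, although it does not identify the enzyme.

If knockdown lowers release and the drug does little, keep ADAM17 as a candidate, but test splice forms, vesicles and knockdown rescue before claiming cleavage.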